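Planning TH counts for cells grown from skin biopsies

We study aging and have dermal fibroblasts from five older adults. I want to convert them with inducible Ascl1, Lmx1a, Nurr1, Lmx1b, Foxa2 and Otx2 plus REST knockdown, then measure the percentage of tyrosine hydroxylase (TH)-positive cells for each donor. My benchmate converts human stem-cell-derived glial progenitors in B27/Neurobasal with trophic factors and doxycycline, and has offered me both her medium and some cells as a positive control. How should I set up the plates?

Best answer: Accept the cells, but prepare two media. Glial progenitors convert well without the usual chemical cocktail, whereas adult fibroblasts make far fewer neurons without it. CHIR99021 in particular raises TH efficiency in fibroblasts and lowers it in glia. With a shared bottle, you could easily blame donor age for a failure caused by the medium.

1. Plate the cell types in separate wells. Use your six factors for fibroblasts and only Ascl1, Lmx1a and Nurr1 for glia, with REST knockdown in both.
2. Begin doxycycline at 2 µg/mL a day after transduction and continue it throughout. Change from growth medium to conversion medium on day 3.
3. Give fibroblasts 1:1 DMEM/F12:Neurobasal with N2, CHIR99021, SB431542, LDN193189 and Noggin, leaving out valproate. Expect about twice the TH efficiency of the traditional recipe, which is NDiff227 with those four additives plus valproate.
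4. Give the glial controls B27/Neurobasal with none of the five. The traditional recipe would cost you around nine tenths of their TH efficiency, and even temporary CHIR99021 exposure hurts.
5. Keep trophic support in both. Typical amounts are 2 ng/mL GDNF, 10 ng/mL NT-3, 2 µM LM22A-4 and 0.5 mM dibutyryl-cAMP.
6. Score the glia at day 14, and use one fixed endpoint for all fibroblast donors. Record TH cells per well and as a share of TAU-positive neurons, because a neuronal marker alone cannot establish subtype.
7. Add DDC staining and a potassium-evoked dopamine release assay. Converted glia can release dopamine by about day 21 while still immature, but TH-positive cells from fibroblasts may release nothing detectable.
8. Check the controls for Ki67 and GFAP, as some glia will go on dividing.

Neither recipe has been widely replicated. Before committing your biopsy stocks, try each base with the complete cocktail, without CHIR99021 and without any cocktail, on independent batches.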